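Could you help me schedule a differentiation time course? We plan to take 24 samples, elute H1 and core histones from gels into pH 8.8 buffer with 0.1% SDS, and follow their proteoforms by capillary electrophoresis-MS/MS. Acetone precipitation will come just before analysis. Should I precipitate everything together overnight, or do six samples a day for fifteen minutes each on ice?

Both schedules expose your molecules to conditions that can change them just before you identify them. When that happens, signal drains from the true forms into newly made relatives, however consistently you work. Radiochemists meet this when base in a heated fluorine-labelling reaction also converts an amino acid ester into its mirror image.

In your tubes, base probably condenses acetone into products that react with histones. You would see satellites at +98 Da intervals and might track them as differentiation marks. Acetone also has a particular bias here, favouring H4 and sometimes leaving no detectable H1. Fifteen minutes on ice won't reliably spare you.

Build the schedule around trichloroacetic acid, which retains H1 and leaves a pellet you can redissolve. Add one-third volume of 100% (w/v) stock dropwise, allow 30 minutes on ice, and spin cold for 10 minutes at 10,000 × g. Use acetone only for two ice-cold 500 µL washes of the acidic pellet. Air-dry for 20 minutes, dissolve in water and vacuum-dry before adding basic buffer. Batches of six are fine, with time points mixed across them and a five-histone standard processed first.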